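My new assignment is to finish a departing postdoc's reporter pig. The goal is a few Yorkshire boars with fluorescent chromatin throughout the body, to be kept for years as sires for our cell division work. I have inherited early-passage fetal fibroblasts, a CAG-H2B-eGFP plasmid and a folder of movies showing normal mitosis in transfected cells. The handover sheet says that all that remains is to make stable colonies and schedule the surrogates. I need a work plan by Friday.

These boars must last for years, and the movies cannot tell me whether they will. High CAG-driven H2B-eGFP can leave piglets apparently well until axonal degeneration and ataxia emerge at three to five months. Dose is the best guess, though unconfirmed. Expression from ACTB should give me healthy sires at around half the brightness, which is all I need.

I'll aim Cas9 at the 3′ untranslated region, protecting the coding sequence, stop codon and native polyadenylation signal. My circular donor will carry the encephalomyocarditis virus IRES and porcine H2B-eGFP between 1 kb arms, without a promoter, extra polyadenylation signal, resistance gene or intact guide site.

Around day four I'll collect the roughly 2% of cells that glow and grow them singly. Primers outside the arms must show both junctions and a wild-type allele. Among those colonies, even nuclear labeling will decide which get cloned.

Afterward I'll match GFP to DAPI in frozen tissues and breed only to wild-type sows, since homozygotes are unassessed. Herd growth waits until both generations walk normally well beyond five months.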